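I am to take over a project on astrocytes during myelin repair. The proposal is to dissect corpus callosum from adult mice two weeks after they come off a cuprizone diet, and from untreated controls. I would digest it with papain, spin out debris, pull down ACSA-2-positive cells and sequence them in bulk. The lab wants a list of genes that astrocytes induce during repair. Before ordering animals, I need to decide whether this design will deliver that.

These counts will come from whatever the column retains, lysed together, with no record of which cell supplied which transcript. In juvenile mouse cortex and striatum during active myelination, ACSA-2 eluates can be about a third O4-positive. That is thinly documented and unexplained, and I can't assume it holds in adult white matter. Still, my groups will differ in their oligodendroglia, and any unequal carry-over could look just like an induced astrocyte programme. Seeing astrocyte markers at the top of the counts would tell me only which cell type dominates.

So I need a pilot from both repairing and untreated tissue. I'll stain the standard eluates with ACSA-2 and O4 antibodies, a viability stain and a membrane-permeant DNA dye. Gating on live singlets with nuclei should help me tell O4-positive cells from bits of myelin. If I mainly see fragments or doublets, I'll fix the cleanup and look again.

If intact cells are the trouble, I'll clear debris and red cells, block Fc receptors, and add anti-O4 beads as specified on the datasheet. I'll keep the fraction that passes through the magnetic column, label it with ACSA-2 beads, and collect the bound cells over two MS columns. An aliquot will get ACSA-2-APC and O4-PE, 1:75 apiece, for 15 minutes at 4 °C, then DAPI for a flow reading of purity.

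This removes most O4 signal in young forebrain, but I must verify it here. I'll split a suspension, deplete one portion, and compare astrocyte recovery and Mog relative to Aldh1l1 by qPCR, since the beads might block my O4 stain. Even after depletion, I won't call a myelin gene astrocytic without finding its transcript in those cells.

The design stands if O4-positive cells prove rare in both groups. If they are common or differ, I'll deplete every sample, and if that leaves too few astrocytes or fails to lower Mog, I'll book the fluorescence sorter.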